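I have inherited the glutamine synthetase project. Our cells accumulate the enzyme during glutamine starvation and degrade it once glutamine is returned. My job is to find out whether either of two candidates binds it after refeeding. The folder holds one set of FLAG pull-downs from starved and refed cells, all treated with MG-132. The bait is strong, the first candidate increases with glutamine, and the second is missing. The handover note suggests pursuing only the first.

What does that empty lane actually tell me? Every sample had its proteasomes blocked. That can improve recovery of the bait and one partner while weakening another real interaction, so the first candidate cannot vouch for the second. Nor am I rescued by the matched drug treatment, because the drug might flatten the very response to glutamine that I want to see.

My bait is also an enzyme regulated by its own product. Keeping it around could conceivably alter metabolites that govern binding. That explanation is speculative, and even the interference itself has little evidence behind it, so I need to test it here.

The most important change is to catch the complex early in cells that have never seen MG-132.

First, I will starve cells, restore glutamine, and take closely spaced early samples plus a few later ones. I will blot the precipitates for the enzyme and both candidates, then pick an early time with detectable binding and workable bait. A partly diminished bait band is fine. I can plate more cells.

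Second, I will set up starved and refed cultures, each with and without MG-132, on the same day. The first candidate may benefit from the drug, so all four are informative. If I am short of material, I will keep the two drug-free cultures.

Third, I will lyse on ice in mild detergent with ordinary protease inhibitors and precipitate, giving the IgG control refed lysate.

Fourth, I will take each candidate's signal, subtract background, and divide by the enzyme recovered in that lane. Comparing those ratios will separate the effect of glutamine from that of the drug.

I will still use MG-132 if I need to see ubiquitinated enzyme. For now, the second candidate stays in the project, logged as "undetected under proteasome inhibition, awaiting a side-by-side retest."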